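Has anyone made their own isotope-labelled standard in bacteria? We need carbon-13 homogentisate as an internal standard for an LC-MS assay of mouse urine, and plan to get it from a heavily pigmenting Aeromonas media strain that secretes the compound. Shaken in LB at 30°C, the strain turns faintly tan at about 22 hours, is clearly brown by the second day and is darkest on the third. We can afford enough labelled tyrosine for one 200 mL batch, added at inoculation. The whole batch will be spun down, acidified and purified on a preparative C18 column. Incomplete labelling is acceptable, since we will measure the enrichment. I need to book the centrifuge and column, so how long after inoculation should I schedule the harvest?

The strain is faintly tan at 22 hours and darkest on day three, but homogentisate itself is colourless. The brown material is pyomelanin, formed when secreted homogentisate oxidises and polymerises. Colour therefore records how much product has already been lost, and the darkest culture could be a poor source of the monomer.

Shaking supplies oxygen for growth and for the enzyme that makes homogentisate, but it also drives that oxidation. LB feeds the cells, yet turns alkaline as they consume amino acids and release ammonia, which speeds the loss further. I expect the free compound to accumulate around the transition to stationary phase and then drain increasingly quickly into pigment.

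LB also contributes unlabelled tyrosine. That dilutes the label, but enrichment will be measured, so it does not justify changing medium. The pathway releases the carboxyl carbon of tyrosine, which still leaves an ample mass shift from a ring-labelled or uniformly labelled precursor. Acidification protects the product and improves its retention on C18, although it cannot recover anything already polymerised.

Harvesting too early is a real possibility, since production may continue while the culture browns. However, a tan colour shows that secretion is under way, and an internal standard is needed only in small amounts. A modest, clean yield is preferable to loading the column with polymer. The remaining uncertainty is that extra tyrosine and the aeration of a 200 mL culture could shift the timing.

I would book the centrifuge for 22 hours after inoculation, with the column immediately afterwards. Beforehand, I would run one identical flask with unlabelled tyrosine and measure homogentisate by LC-MS every few hours around that time, while the booking can still be moved. On the day, I would spin cold and acidify the supernatant at once. I am confident that day three is too late, and moderately confident that 22 hours is near the best yield.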